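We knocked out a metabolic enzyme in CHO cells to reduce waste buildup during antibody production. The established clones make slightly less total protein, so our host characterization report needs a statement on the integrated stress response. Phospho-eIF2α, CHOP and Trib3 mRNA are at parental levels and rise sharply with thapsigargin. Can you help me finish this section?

Add one experiment, since those readouts can stay flat during mild, long-term activation despite responding to a powerful drug.

1. Install a red reporter controlled by ATF4's upstream open reading frames, alongside GFP driven separately by the same promoter.
2. Run flow cytometry on four days, expressing median cellular red/GFP relative to each day's vehicle-treated parent. Review both channels individually.
3. Include ISRIB treatment of every line, and an enzyme add-back.

Report activation if the clones reliably exceed the parent and both interventions narrow the gap. Until then, state only that your markers were unchanged.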